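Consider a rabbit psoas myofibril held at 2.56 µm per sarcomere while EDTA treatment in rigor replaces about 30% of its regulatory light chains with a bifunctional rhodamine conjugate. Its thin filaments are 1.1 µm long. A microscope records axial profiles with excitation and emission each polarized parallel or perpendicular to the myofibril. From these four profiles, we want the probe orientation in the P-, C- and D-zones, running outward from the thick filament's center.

Begin with delivery. Overlap starts at 2.56/2 − 1.1 = 0.18 µm from the M-line. Beyond this point, strain might loosen light chains, but restricted access apparently matters more. Label density ρ should therefore peak in the largely exposed P-zone.

Next, imaging convolves (⊗) that density with the measured point spread function h. Apart from nonspecific signal, initially set at 10%, total intensity is

I = h ⊗ ρ.

A width near 470 nm merges the two P-zones into a bright center. Assuming constant ρ would invite a structural explanation for this extra label.

Orientation enters through P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and axis. Because signals from individual probes add, the four channels yield a weighted sum,

Q = h ⊗ (ρ·P2).

Dividing removes the overall amount of label:

observed P2 = Q/I.

Thus, fit three zonal densities to I first, then fix them and fit three orientations to Q/I.

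The accessibility mechanism is inferred, and reports of the bias conflict. Test both fits against constant ρ, expecting intensity to be much more sensitive than P2.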